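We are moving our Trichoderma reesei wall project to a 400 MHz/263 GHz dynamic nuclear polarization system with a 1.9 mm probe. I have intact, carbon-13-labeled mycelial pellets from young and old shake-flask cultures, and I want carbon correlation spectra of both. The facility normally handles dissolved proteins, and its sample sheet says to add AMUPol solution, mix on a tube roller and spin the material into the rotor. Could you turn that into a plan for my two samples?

Replace the roller with a mortar. Dissolved proteins meet the radical freely, but compact fungal walls seem to keep it at a distance, and rolled pellets may remain unenhanced indefinitely. Changing the field or rotor does not close that distance.

1. Wash each culture well, because fresh cells might reduce the radical.
2. For each 5 mg of moist pellets, add 50 µL of newly made 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume).
3. Grind the pellets cold in this liquid for 10–15 minutes. Do not hurry this step, since it can separate hours of averaging from months.
4. Fill your rotor with hydrated paste and bring it to about 100 K.
5. For each culture, measure the microwave on/off ratio and buildup time of the 99–105 ppm carbon signals.

A ratio of a few tens with buildup in a few seconds is encouraging, although that guide is tentative for your species and instrument. Strong solvent enhancement with little wall enhancement means you should regrind. Set the correlation run lengths from the sensitivity you actually measure.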